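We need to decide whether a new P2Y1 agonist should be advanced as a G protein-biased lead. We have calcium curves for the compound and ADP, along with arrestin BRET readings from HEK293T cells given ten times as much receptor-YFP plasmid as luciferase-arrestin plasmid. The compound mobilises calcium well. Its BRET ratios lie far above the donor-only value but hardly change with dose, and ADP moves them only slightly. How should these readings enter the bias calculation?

Let f be the fraction of arrestin bound to receptor. Approximately, BRET = background + k × f for a constant k, so ΔBRET = k × (f with ligand − f with vehicle). Abundant, spontaneously active P2Y1 pushes the vehicle fraction toward its ceiling, so even an effective agonist can give zero, mimicking bias.

Before calculating bias, fix arrestin DNA low and dilute receptor DNA a thousandfold in steps, balancing with empty vector. Measure vehicle, saturating ADP and the inverse agonist MRS2500 throughout. As the MRS2500 decrease fades, the ADP increase should emerge. Repeat both agonists' arrestin curves where that increase is largest and reproducible.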